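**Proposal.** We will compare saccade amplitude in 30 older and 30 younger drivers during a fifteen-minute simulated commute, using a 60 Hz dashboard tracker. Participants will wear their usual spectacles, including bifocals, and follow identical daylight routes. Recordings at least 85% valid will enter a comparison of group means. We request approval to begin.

**Review.** The instrument may not see both groups equally well. When an outcome depends partly on a nuisance that one group has more of, the nuisance gets reported as a finding. Think of mice timed on a revolving rod, where a habit of holding tight can masquerade as agility.

Here, bifocals and drooping lids may cost older drivers more samples. I suspect that gaps could chop up their saccades, falsely suggesting restricted scanning, though that needs checking on this tracker.

Please amend the analysis first, since unequal loss can matter among accepted recordings, even mostly below 1%. Plot amplitude against percent invalid samples, check group overlap, and report fits with and without that continuous covariate. Include it even though ageing may cause the loss, because an obscured pupil is a measurement problem. If the difference doesn't survive, report that age and tracking quality cannot be separated.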